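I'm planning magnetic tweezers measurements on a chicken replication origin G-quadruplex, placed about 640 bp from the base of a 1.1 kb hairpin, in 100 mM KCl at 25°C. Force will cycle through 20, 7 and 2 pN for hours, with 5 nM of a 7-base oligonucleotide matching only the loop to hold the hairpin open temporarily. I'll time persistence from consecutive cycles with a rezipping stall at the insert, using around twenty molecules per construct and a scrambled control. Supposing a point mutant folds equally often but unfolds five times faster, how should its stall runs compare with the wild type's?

If this comparison came out wrong despite a clean scrambled control, I would look at the step that turns consecutive stalls into one lifetime. The control shows that stalls depend on the sequence, but it cannot show that each run represents exactly one folding event.

A quadruplex could unfold and refold between observations, joining two runs. However, your constructs fold equally often, so this lengthens both by about the same factor. Even a 10% refolding chance per cycle would add only about 11% to each and leave the ratio intact. It would obscure the comparison only if refolding were so frequent that stall-free gaps nearly disappeared.

Conversely, a missed stall could split a run, penalising the longer wild-type runs more. The insert lies roughly 460 bp from the loop, so the oligonucleotide pause and quadruplex stall should be easy to distinguish. The likelier miss is a cycle in which the oligonucleotide stays bound throughout the 7 pN hold. You can see that directly in the trace and score it as unobserved, so it need not break a run.

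Finally, the observation window could compress the difference if the mutant lasted only about one cycle or the wild type outlasted the recording. For illustration, lifetimes of 20 and 4 minutes sampled every 30 seconds give mean runs of roughly 40.5 and 8.5 cycles, still nearly fivefold apart. Hours of cycling leave a wide usable range, and nothing you describe suggests either extreme.

You should expect the mutant's stall runs to be about one-fifth as long as the wild type's, with a survival curve that decays about five times faster. The stall position and the stall-free open time before a new run should be similar, while the mutant spends a smaller fraction of cycles stalled. Use identical cycle timing and treat runs unfinished at the end of recording as censored.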